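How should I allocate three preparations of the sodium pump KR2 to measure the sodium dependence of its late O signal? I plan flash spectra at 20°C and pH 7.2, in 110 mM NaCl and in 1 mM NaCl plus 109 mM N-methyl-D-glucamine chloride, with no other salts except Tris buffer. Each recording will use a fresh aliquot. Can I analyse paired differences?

Bleaching won't carry over between conditions, since your aliquots are fresh. Pairing does rely on a substituted baseline, and an active substitute would shrink every difference alike. In bacterial gene silencing, for instance, the inducing sugar can suppress the target even in controls, probably through nutrient regulation.

That requires a substitute that produces the response. With KR2, potassium can be weakly pumped and probably adds a little O, although reports vary and anyone using it should check. Your bulky cation isn't transported, so you already have the appropriate potassium-free baseline.

Go ahead. Split each preparation between both buffers, average repeated flashes, and analyse the three paired differences. Report them as O amplitudes, since losing O doesn't by itself show altered transport or proton pumping.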